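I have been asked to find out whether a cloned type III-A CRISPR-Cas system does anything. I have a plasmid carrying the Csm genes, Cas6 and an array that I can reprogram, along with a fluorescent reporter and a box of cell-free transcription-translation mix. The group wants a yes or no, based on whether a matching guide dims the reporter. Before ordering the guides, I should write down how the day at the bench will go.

The usual move would be to express the complex for a few hours and then add the reporter, but that can make a working Csm look dead. A head start strengthens repression by Cascade, yet it can erase repression by Csm. So I will put every plasmid in at time zero.

I also need several guides complementary to early parts of the transcript, since an active complex may show nothing at a late site. I will skip targets whose flanks pair with the crRNA tag, and I will add nontargeting and template-strand controls.

Each reaction gets 1 nM effector plasmid and 0.5 nM reporter, then goes straight into the reader for 16 hours at 29°C. With mix alone as the blank, my endpoint score is (targeting − blank)/(nontargeting − blank). The template-strand guide should score near one. I will run three independent experiments and use Welch's t-test.

The evidence on timing and position is narrow, so I could compare schedules once a guide works. If none works, I will write "inconclusive" and try other early sites.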